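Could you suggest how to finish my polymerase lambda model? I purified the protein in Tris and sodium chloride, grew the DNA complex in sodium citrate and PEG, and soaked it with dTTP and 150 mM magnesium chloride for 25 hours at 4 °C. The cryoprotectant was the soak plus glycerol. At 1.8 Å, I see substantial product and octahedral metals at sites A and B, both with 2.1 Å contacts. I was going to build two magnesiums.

Density at a soaked metal site comes from the incoming ions plus any that persist from growth. When crystals grow in concentrated calcium, site A can remain mostly calcium a day later, despite product and magnesium at B, and a mixture should be tested first. Yours grew in sodium citrate and never met calcium, so go ahead with two magnesiums. The 2.1 Å contacts favor magnesium over sodium. Refine each metal and the product fraction separately, then confirm that the difference map is flat and the metal B-factors resemble those of their ligands.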